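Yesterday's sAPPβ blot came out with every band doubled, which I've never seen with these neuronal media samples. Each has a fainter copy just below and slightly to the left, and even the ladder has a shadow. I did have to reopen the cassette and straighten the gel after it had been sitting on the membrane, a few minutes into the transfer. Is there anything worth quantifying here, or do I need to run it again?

Run it again for anything you want to quantify. Straightening the gel almost certainly caused the doubling: some protein had already transferred in the first position, and the rest landed in the second. The shadow on the ladder and the consistent sideways offset both point to movement, so there is no reason to suspect your samples or a second sAPPβ species.

The blot can still tell you that the antibody worked, whether your loading and exposure were suitable, and roughly whether there is a large difference between conditions. I wouldn't measure just the stronger band, because the fraction in each copy may vary across the gel. Boxing both together is better, but contact may have been uneven after reopening, and the shadows can overlap neighbouring lanes or other APP isoforms. If the samples are irreplaceable and each pair is cleanly separated from its neighbours, you could sum the pairs and report the result as provisional, explaining what happened.

For the repeat, keep the same samples and transfer settings, and concentrate on assembly:

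- Line up the gel and membrane before they touch and lay one on the other in a single movement, since some protein can transfer on contact alone.
- Roll out bubbles gently while holding the stack still, and check that the cassette closes snugly. Add filter paper or replace flattened sponges if it is loose.
- Once the current is on, leave a crooked gel alone, as you can rotate the image later. If part of it is actually off the membrane, restart with a fresh membrane, bearing in mind that some protein has already been lost.
- Check the ladder and a Ponceau stain before blocking, so you catch any doubling before spending antibody. Media samples may stain faintly, making the ladder the better guide.

Use a fresh aliquot of medium if you have one, and load volumes adjusted to the protein content of the matching cell lysates.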